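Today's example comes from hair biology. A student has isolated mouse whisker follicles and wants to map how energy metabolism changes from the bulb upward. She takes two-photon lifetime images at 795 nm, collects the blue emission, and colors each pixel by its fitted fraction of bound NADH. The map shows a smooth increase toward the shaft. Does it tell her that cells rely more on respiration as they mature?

It cannot yet, because accumulating keratin could paint the same picture. Keratin glows blue and decays in around 1.5 ns, so a perfectly respectable biexponential files it under bound NADH. Even immature keratinocytes contain plenty, too intermingled with mitochondria to crop away.

What helps most is shorter excitation. She should use 720–750 nm and a filter near 450–470 nm, because keratin's share escalates once she reaches about 780 nm. We know this mainly for solutions and flat cultures, so follicles need their own test. She varies excitation between 725 and 810 nm on follicles, fibroblasts, NADH, keratin and the two combined. If follicle lifetimes move toward 1.5 ns while fibroblasts hold steady, she images below that transition. Regions already near 1.5 ns remain suspect.

Next she fits two decays, accounting for the instrument response, and maps their amplitude-weighted mean, τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Finally, she immunoblots upper and lower segments for keratin. If keratin tracks her gradient, the metabolic interpretation remains unproven. Either way, her free-to-bound ratios are only apparent.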